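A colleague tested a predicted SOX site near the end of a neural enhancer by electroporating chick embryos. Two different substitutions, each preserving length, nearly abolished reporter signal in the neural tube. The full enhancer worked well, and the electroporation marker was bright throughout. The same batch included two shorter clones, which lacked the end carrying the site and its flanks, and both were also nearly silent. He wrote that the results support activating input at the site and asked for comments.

The usual reading equates a silencing substitution with a lost activator, and its weakness is that a locally damaged region may shut down an enhancer that could manage without that region. A second substitution helps exclude an accidentally created binding site, but it can cause the same damage. The warning sign is an enhancer that fails when the site is altered yet works when the site and its surroundings are removed.

His shorter clones show that this is not happening here. They carry no altered region to interfere with the rest, and they still fail beside a working full-length control. Substitution and removal agree, so his reading stands. There is no discrepancy for inversions or a search for neighboring repressors to explain.

He should go ahead and report expressing embryos out of all successfully electroporated embryos, with pattern and strength for each construct. His word "support" is appropriate, because the shorter clones also lose adjacent sites. The conclusion applies to this reporter, and any claim about the native gene would require editing the endogenous enhancer.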